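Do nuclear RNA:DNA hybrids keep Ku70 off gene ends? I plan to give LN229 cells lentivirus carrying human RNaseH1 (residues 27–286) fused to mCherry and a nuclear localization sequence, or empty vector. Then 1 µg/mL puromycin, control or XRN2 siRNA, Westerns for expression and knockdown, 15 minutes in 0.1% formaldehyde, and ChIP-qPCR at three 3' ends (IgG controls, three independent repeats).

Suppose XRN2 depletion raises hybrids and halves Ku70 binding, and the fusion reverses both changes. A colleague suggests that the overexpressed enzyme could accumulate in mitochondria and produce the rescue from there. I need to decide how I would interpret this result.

Let's start with how RNaseH1 gets into mitochondria. The full-length protein carries an N-terminal targeting sequence, and translation from the methionine at position 27 naturally produces the nuclear form without it. Our construct begins at residue 27, so we have removed the import signal while keeping the hybrid-binding and catalytic domains, and we have added a nuclear localization sequence.

What would the colleague's explanation need? Enough fusion would have to enter the mitochondrial matrix without its targeting sequence, alter mitochondrial function, and thereby restore both nuclear hybrid levels and Ku70 binding, all while the much larger nuclear pool contributed little. Overexpression might leave some protein in the cytoplasm, but that doesn't carry it across two mitochondrial membranes. This is very unlikely, and a look at the mCherry signal will readily confirm where the protein sits.

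We could also wonder whether 0.1% formaldehyde captures Ku70 adequately. It is a light fixation, but every arm receives it, so it should mainly limit overall recovery. Provided enrichment is clearly above IgG, it gives us no obvious way to produce both a halving and its reversal.

The more relevant limit is that the enzyme acts throughout the nucleus. Hybrids might exclude Ku70 at these gene ends directly, or hybrid-associated damage elsewhere might draw it away. Ku is very abundant, so halving its availability would take extensive sequestration, but our experiment doesn't establish physical competition at the site.

With comparable XRN2 knockdown in both lines, we should read the rescue as evidence that nuclear RNA:DNA hybrids reduce Ku70 occupancy at these three 3' ends after XRN2 loss. Mitochondrial action is not a credible explanation for this construct, and the plan can go ahead. A catalytically dead fusion would be a useful extension if we want to tie the rescue specifically to hybrid cleavage.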